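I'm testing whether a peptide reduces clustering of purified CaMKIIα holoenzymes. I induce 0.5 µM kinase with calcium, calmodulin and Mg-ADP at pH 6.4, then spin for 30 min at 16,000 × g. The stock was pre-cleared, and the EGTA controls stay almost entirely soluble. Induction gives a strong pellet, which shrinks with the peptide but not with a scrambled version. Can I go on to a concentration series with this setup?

Yes, you can keep this setup. A 16,000 × g spin becomes misleading when you measure CaMKIIβ by itself, because its clusters largely remain suspended and call for 100,000 × g. Your protein is α, whose clusters sediment well at the lower force, as your strong induced pellet confirms.

Prepare a peptide dilution series spanning little effect to maximal effect, keeping the solvent concentration constant. Include induced kinase with vehicle, induced kinase with scrambled peptide, and non-induced controls. Add a non-induced tube with the highest peptide dose to check for precipitation.

Keep the incubation time fixed, and spin equal volumes at 16,000 × g for 30 min at 4 °C. Measure both fractions within the linear range of your detection, and calculate pellet/(pellet + supernatant). Subtract the non-induced fraction, normalize to the similarly corrected vehicle value, and fit the response against peptide concentration. Repeat the series independently, and report the midpoint as the concentration that halves induced pelleting under your conditions, provided inhibition approaches completion.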